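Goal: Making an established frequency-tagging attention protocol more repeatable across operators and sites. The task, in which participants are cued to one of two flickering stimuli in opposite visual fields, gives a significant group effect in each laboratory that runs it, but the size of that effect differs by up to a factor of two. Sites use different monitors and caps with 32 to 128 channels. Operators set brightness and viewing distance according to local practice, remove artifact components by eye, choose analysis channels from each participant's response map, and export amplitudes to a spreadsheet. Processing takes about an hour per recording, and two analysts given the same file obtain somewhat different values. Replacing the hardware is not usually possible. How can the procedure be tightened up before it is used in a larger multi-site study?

Start by replacing the manual processing with one locked script, then rerun every site's existing recordings through it. That removes analyst disagreement and shows how much site variation remains. Compare confidence intervals, since small samples alone can produce twofold differences.

- Automate cleaning with fixed bad-channel criteria and ICLabel, for example removing eye components above 0.9 probability. Pin software versions and random seeds.
- Use a reference and channels common to every cap. The strongest channels can miss the attention effect, which may even lie ipsilateral to the stimulus. Locate it in your existing data with a whole-scalp cluster permutation test of attended versus ignored, then fix those clusters for the new study. A cross-validated spatial filter such as RESS can help if individual maps vary widely, but it also targets the response, so check that it retains the effect.
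- Express the effect as attended minus ignored, divided by their sum, using noise-corrected amplitudes so that overall gain cancels.
- Match mean luminance and contrast with a photometer, at levels the weakest monitor can reach. Specify size and eccentricity in degrees, and fix distance with a chin rest.
- Choose tags every monitor can render exactly, such as 12 and 15 Hz at 60 or 120 Hz refresh. Counterbalance sides and verify timing with a photodiode.
- Script the instructions, titrate accuracy to about 80%, and monitor fixation with horizontal EOG.

Have the script produce a same-day quality report so that faults surface early. Before launch, record three to five travelling volunteers twice at each site to expose large setup differences. Then freeze the protocol, balance any groups within sites, and include site in the statistical model.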